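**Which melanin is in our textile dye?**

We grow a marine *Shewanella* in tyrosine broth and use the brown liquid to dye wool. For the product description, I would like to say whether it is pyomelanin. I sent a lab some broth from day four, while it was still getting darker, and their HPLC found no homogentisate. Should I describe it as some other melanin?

**Best answer:** Not yet. Start another batch and take your sample as soon as you see any brown at all. Spin out the cells, add 100 µL of glacial acetic acid per mL, spin again and freeze.

Continued darkening does not mean homogentisate remains. It can largely disappear within half a day of first colour, probably because it oxidizes while its products keep polymerizing. That pattern is known mainly from *Aeromonas*, so check yours by also sampling before and after onset, at most 12 hours apart.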